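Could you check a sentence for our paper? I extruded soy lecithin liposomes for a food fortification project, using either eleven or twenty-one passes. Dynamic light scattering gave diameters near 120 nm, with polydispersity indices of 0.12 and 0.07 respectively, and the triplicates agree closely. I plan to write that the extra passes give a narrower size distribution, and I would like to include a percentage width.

That sentence could name the wrong winner. The index reflects slight curvature in an intensity-weighted signal, so a few aggregates raise it while small liposomes barely register. Even a repeatable 0.07 does not establish narrowness, and its square root is an unreliable width.

First inspect both preparations by cryogenic electron microscopy. If they contain separate, single-walled vesicles, collect small-angle X-ray scattering and fit a vesicle model suited to lipid bilayers. Compare the radius standard deviation divided by the mean radius. Meanwhile, report the z-averages and indices, leaving the ranking open.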